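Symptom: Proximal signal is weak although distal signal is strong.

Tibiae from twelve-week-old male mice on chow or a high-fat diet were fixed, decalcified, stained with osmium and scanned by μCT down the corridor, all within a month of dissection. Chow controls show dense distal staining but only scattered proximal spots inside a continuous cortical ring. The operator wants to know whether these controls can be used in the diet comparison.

Likely explanation: This is the normal distribution of marrow fat. Young male mice on chow often have little fat proximally and plenty distally.

Low proximal readings can be misleading when the shaft wall has split and let marrow out, a problem tentatively linked to years of storage followed by air transport. Such bones are left out of proximal and total results, however good their distal ends look. These tibiae, though, were processed promptly on site and their walls are continuous. Sparse staining by itself is no sign of rupture.

Action: Keep the controls and run the standard analysis.

1. Outline the marrow cavity from the growth plate to the tibia-fibula junction for the proximal region, and below the junction for the distal region.
2. Apply the same osmium threshold to all bones.
3. Multiply the count of voxels above threshold by voxel volume to obtain fat volume. For a percentage, divide by marrow volume and multiply by 100.
4. Compare diets for each region and the total, accepting the low control values as real.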